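Why would an experiment on the colon leave a mouse struggling to breathe? When a drug-activated receptor is placed throughout the Piezo2 lineage, the drug can reach many nerves besides those of the gut. Females suffer at doses that males tolerate, probably because lung sensory nerves are stimulated.

A quieter surprise occurs in zebrafish. A reporter used to identify heart pacemaker cells also marks the heart's outer layer. In certain mutants, cells from that layer build up around the atrium and pass for pacemaker tissue that isn't there.

Whether it activates cells or merely colors them, a genetic tool can include populations that its user never intended.

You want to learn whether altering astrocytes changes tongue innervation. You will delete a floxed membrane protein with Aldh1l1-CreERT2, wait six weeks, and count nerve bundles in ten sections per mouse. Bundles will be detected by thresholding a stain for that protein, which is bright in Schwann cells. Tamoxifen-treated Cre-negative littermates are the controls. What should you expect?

You too are letting one gene define your target, and then looking far from where that definition is familiar. Nerve glia could be caught up just as the outer heart cells are. Your error would run the other way, however, because your tool removes signal. Dim bundles would drop below threshold and suggest denervation.

Aldh1l1 is detected in tongue Schwann cells, and this driver can lower a floxed protein in tongue nerves. Expect weaker staining and possibly fewer detected bundles, though the extent in healthy tongue is uncertain. Count bundles with an independent axonal marker, then measure your protein within their S100-positive glia. Even a real loss of nerves will need a second driver or a local deletion before you can attribute it to astrocytes.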